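A psychologist would naturally assume that whoever speeds up most when a distractor appears in its usual place has learned best to ignore it. Yet easily distracted people have more time to save, so they score highly partly for that reason.

A yeast geneticist may likewise assume that cells adding little volume before committing to division have lost a brake. Slow growers, however, add little even when they wait the normal time. Both scores contain a second quantity that differs between subjects.

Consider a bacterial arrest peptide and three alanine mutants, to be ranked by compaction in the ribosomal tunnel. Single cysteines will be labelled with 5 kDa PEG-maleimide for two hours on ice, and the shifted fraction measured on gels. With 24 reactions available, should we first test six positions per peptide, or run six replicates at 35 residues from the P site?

Replicating one position compares raw signals from subjects that may have different ceilings, and a low ceiling can pass for the effect being sought. Here the ceiling is each chain's labelling outside the tunnel. In one arrest peptide, the compact wild type levels off at 40–50% and extended variants near 25%, for reasons still unsettled. Position 35 is exposed in both, so an extended mutant would look the more buried, however many replicates were run.

Choose the scan, because compaction must be read from where labelling falls below each construct's own plateau. Place cysteines at 20, 25, 30, 35, 40 and 45, divide each shifted fraction by that construct's plateau, and find where the ratio crosses one half. Rank the peptides by residues protected: the more, the more compact.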